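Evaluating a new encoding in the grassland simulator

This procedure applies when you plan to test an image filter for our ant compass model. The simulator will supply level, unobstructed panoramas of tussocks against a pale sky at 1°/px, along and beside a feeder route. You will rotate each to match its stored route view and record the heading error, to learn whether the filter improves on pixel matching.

1. Copy all stored and current views and zero their sky. This alone raises greyscale from about the worst encoding here to one that equals Canny edges and surpasses wavelets.
2. Run raw pixels, zeroed copies and your filter at identical resolution and under identical conditions, because those settings affect the ranking.
3. Report the fraction of errors above 22.5° for all three, so readers can see what the pixel adjustment achieves unaided.
4. Accept the filter as an improvement only where it fails less often than both pixel versions.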